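A microbiologist seeing one band on a pulsed-field gel naturally assumes one plasmid. Yet a large circular plasmid, once cut open, can land on a linear plasmid of similar length, and the two are counted as one.

Likewise, the enzyme SOD1 tagged with green fluorescent protein runs so near a mouse cell's own SOD1 on native gels that it gets credit for the host's activity. In both cases, a shared position conceals a second occupant.

Worked case.

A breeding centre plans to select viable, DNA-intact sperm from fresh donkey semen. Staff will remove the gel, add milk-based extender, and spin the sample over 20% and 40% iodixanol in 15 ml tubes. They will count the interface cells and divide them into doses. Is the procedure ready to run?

Here the interface is the band, and damaged sperm are the possible second occupant, so each dose may hold fewer good cells than its count implies. In stallions, dead and DNA-fragmented sperm also float on 40%, making it merely a cushion. Separation is achieved by loading semen at 30% (1.163 g/ml) between 40% and 20%, and collecting the 20%/30% interface.

Donkey densities may differ, so calibrate first. Spin semen over single layers of 20–60%, and choose as the cushion the lowest concentration at which sperm passage levels off. Then test lighter layers, including 30%, comparing viability and fragmentation in every band with the starting semen. Collect between the two densities that enclose the intact cells.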